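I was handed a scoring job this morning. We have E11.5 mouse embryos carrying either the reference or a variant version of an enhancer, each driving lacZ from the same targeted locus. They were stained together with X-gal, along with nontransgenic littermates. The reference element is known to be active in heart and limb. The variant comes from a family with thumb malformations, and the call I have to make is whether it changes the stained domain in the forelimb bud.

Most people would start by putting the intact embryos under a stereomicroscope and comparing the two groups. Is there any reason that would mislead me?

The heart activity makes me pause. In heart-positive embryos of this age, liver staining can go unnoticed, probably because the liver is blood-coloured and tucked directly under the heart. If I had to declare the liver inactive, I would need sections, embedded without xylene to preserve the blue. But my call concerns the forelimb bud. It is pale, projects from the flank and can be viewed from both sides, so neither colour nor a neighbouring organ hides it. Ordinary whole-mount scoring suits the job.

Here is what I will do.

1. I will confirm the genotypes and check that the embryos represent independent, correctly targeted integrations.

2. I will ask a colleague to code the tubes so that I score without knowing the allele.

3. I will check stage and condition, because limb patterns shift with age. Embryos whose forelimb buds are too damaged to read will count as unscorable.

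4. I will photograph each embryo from both sides, then take close views of the buds with constant lighting and magnification.

5. I will record whether each bud is stained and where the domain lies along its anterior–posterior and proximal–distal axes, using the nontransgenic littermates to judge background.

6. After decoding, I will accept a pattern only if at least two independent embryos with that allele share it, as is conventional for targeted integration.

7. I will report positive/scorable counts for each allele and pattern, and state that the embryos were examined whole.

My conclusion will cover the forelimb, and I have no reason to book histology for it. I can start the photographs this afternoon.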